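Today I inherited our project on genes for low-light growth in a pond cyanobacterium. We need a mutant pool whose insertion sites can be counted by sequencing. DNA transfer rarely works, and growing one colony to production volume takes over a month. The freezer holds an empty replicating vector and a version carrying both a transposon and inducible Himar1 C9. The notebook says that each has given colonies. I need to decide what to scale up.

Colonies only tell me that the plasmid got in. Over a month, a trickle of uninduced transposase could keep destroying donors and hitting essential genes, with each generation multiplying the loss. For a quick expansion on a temperature-sensitive vector I would happily try C9, but success on that schedule says little about mine.

First I will passage both strains under selection for the full production time, adding controls with just the transposon or just the enzyme. If C9 holds up, I keep it, since I want all the activity this host can tolerate.

If that strain alone fades, I will switch to the intermediate E137K enzyme, with a tight promoter plus a riboswitch, and repeat the test. That is the starting choice in Chlamydia, though I cannot assume it transfers to cyanobacteria. Q131R alone and wild type are my reserves. Inducing a larger culture can make up for slower transposition.

Finally, I will check each inducer and the pair, compare chromosomal junctions against uninduced cells, and pool separate inductions until adequate sequencing finds few new sites.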